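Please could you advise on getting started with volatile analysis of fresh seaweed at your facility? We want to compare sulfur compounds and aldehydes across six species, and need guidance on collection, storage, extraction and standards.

Start with a pilot on two species, agreeing the delivery date with the facility before collecting. For the main comparison, take at least five individuals per species under similar tidal conditions, plus seawater blanks.

Transport them cool, damp and intact, and analyze within 24 hours. Rinse with seawater, since freshwater and tissue damage trigger dimethyl sulfide and aldehyde formation. If delays are unavoidable, flash-freeze everything and store at −80 °C, checking thawing effects in the pilot.

Try 1 g in a 20 mL vial with DVB/Carboxen/PDMS headspace SPME for 30 minutes at 35 °C, followed by GC-MS. Keep the time from cutting to extraction constant. Static headspace is better if dimethyl sulfide overloads the fiber.

Use deuterated dimethyl sulfide and hexanal as internal standards, authentic compounds for calibration in matrix, and alkanes for retention indices.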